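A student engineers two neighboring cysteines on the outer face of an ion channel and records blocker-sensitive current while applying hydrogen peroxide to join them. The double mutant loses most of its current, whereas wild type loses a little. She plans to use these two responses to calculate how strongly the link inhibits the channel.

**Why might her estimate be too high?** Peroxide can inhibit through one unpaired cysteine, a loss that wild type cannot reveal.

**How would she detect this?** She should test both single mutants, looking for inhibition beyond wild type's that DTT fails to reverse.

**What could give a cleaner number?** She can give fresh cells 1 µM copper sulfate for about 40 seconds, wash, and check reversal with 10 mM DTT for one minute. This recipe rests on one cysteine pair, so she must confirm that it spares all three controls.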